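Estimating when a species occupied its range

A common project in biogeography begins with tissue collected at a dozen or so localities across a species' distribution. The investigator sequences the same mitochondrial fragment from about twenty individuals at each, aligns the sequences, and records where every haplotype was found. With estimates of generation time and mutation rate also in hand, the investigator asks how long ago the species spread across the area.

The customary answer comes from fitting Arlequin's spatial expansion model to the mismatch distribution, the histogram of pairwise sequence differences. That model accommodates a peak at zero and just one expansion peak. Faced with two nonzero peaks, it tends to follow the larger and can still pass its fit test. Because chance affects which peak dominates locally, its time parameter, τ, can vary severalfold among localities sharing one history.

1. Fit every polymorphic locality having ten or more sequences. Superimpose the observed and expected curves to see what τ leaves unexplained.

2. Pool localities that no major barrier divides, even differentiated ones. Pooling reveals peaks lost locally, but structure also creates peaks, so confirm that they recur within localities.

3. Given one consistent nonzero peak and an adequate fit, report τ and its bootstrap interval. Given two recurring peaks or two groups of τ values, continue without averaging.

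4. Simulate single and double expansions in SPLATCHE, which may need modifying for the latter. Let one grid fill, then seed an empty grid with about 50 founders. Begin with 50 × 50 demes, carrying capacity 50, migration rate 0.1 and growth rate 0.2. Adapt these to the species, take times from the peaks, and copy the real sample sizes.

5. Compare the observations with the mean and 95% envelope of 1,000 replicates, checking that individual replicates vary as the localities do. Tajima's D and Fu's Fs need not be significant.

6. Convert each supported peak using years = mode × g/(2μL), with generation time g in years, mutation rate μ per site per generation, and sequence length L. Quote ranges over localities and plausible rates.

Two-expansion dates remain provisional, since the approach rests on limited evidence and visual matching to tuned simulations. Secondary contact or ancient subdivision can mimic the pattern, so map haplotype clusters and consult nuclear markers.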